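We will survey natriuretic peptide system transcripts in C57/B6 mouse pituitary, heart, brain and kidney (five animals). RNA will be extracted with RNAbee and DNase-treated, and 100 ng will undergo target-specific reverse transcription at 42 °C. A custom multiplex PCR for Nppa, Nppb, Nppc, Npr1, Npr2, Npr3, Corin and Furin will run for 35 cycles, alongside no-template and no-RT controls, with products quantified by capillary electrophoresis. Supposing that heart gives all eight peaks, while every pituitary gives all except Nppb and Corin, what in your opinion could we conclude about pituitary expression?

The comparison with heart needs the closest look, because heart differs from pituitary in abundance as well as in which genes are on. It is the richest source of Nppb and Corin, so its peaks show that those primers work in the multiplex, but they don't show that a few copies would be detected. Competition for reagents over 35 cycles won't cancel between tissues either, since each has a different mix of templates. This could hide a trace transcript, or one confined to a few cells. To hide substantial expression, though, it would have to suppress two working assays in all five pituitaries while sparing the other six. That is unlikely with 100 ng of RNA, and those six peaks also argue against degraded RNA or general inhibition.

In the other direction, 35 cycles could amplify residual genomic DNA or carried-over product. DNase treatment and blank no-RT and no-template reactions would deal with that. Contamination would also have to appear consistently for six targets while missing the other two, so I wouldn't doubt the positive peaks.

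Assuming those controls are clean and the products are the expected sizes, you could conclude that mouse pituitary expresses Nppa, Nppc, all three receptor genes and Furin, while Nppb and Corin are undetectable under conditions that detect them in heart. The gland therefore has the transcripts for a local CNP system, comprising the precursor, its processing enzyme furin and its receptor NPR2. Nppa without detectable Corin raises the question of whether proANP is processed locally, although it doesn't show that processing is absent. These are whole-gland mRNA findings, so they don't identify the expressing cells or establish peptide production. I would report the pattern as it stands, using "not detected" for Nppb and Corin.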